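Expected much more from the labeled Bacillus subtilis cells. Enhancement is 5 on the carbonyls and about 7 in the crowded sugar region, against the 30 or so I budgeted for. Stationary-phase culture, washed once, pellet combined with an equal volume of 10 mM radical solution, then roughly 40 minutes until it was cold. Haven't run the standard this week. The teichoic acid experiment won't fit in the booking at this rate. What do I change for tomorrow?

My best bet is too little active radical. Mixing equal volumes left you at about 5 mM overall, and live cells can reduce much of that nitroxide in 40 minutes. Tomorrow, raise the concentration and freeze within five minutes of mixing.

Run the standard first. If it is also low, check microwave output, field position and sample temperature before using more cells. If it is normal, change the preparation:

- Aim for 15 to 20 mM final radical, using a 30 to 40 mM stock if solubility allows. Otherwise, briefly resuspend in several volumes of your strongest stock and pellet again.
- Have the probe cold and the tools ready, keep the cells on ice, and add radical last. Spin them straight into the rotor and insert immediately, or hold it in liquid nitrogen if your rotor type tolerates that.
- Wash twice in cold D2O buffer without a carbon source, which removes residual medium and lowers the proton load.
- Check the final cryoprotectant content, because the pellet dilutes that too. Equilibrate the cells beforehand in deuterated glycerol, D2O and H2O at about 60:30:10 by volume. Use carbon-13-depleted glycerol if available, since glycerol overlaps the teichoic acid signals.

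Test a small portion first, measuring enhancement and buildup time, and set the recycle delay to about 1.3 times the buildup time. If you have EPR access, check today's sample with minimal thawing. A weak nitroxide signal supports reduction, whereas a strong one points toward poor glass formation or radical distribution.

If enhancement stays below about 15, I'd switch to isolated cell walls, provided you don't need intact cells. They retain wall teichoic acid, barely reduce the radical and put more target in the rotor, though you lose lipoteichoic acid and need a day or two to prepare them.

Judge feasibility by signal per unit time. Going from 7 to 20 cuts acquisition roughly eightfold, which may be enough for your most important 2D.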